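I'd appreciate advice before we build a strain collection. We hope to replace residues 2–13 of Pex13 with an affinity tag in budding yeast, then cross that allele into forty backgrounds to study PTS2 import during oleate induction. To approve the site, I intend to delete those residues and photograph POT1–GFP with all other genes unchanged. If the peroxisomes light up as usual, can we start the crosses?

Bright peroxisomes reflect both how well the import machinery works and how much Pex7 is available to carry cargo. In oleate-induced yeast, the normal Pex7 supply conceals the loss of residues 2–13, which contain the KPWE motif. Cut that supply about tenfold and the deletion shows a strong PTS2 defect, while wild type copes. Your site would therefore pass inspection and put a compromised allele into all forty backgrounds.

Keep the motif, pick another site, and qualify the tagged allele before crossing. Give it and wild type a tetracycline-responsive riboswitch directly ahead of the PEX7 start codon. Induce with oleate for 16 hours at 30 °C, using 250 µM tetracycline to reduce Pex7. Photograph POT1–GFP and the PTS1 control RFP–FOX2 at native and reduced carrier levels, and confirm comparable depletion in those cultures by blotting singly FLAG-tagged Pex7.

At native expression, also measure the share of Pex7 in a 20,000g membrane pellet, which rises when the motif is missing. Begin the crosses once an allele matches wild type in both low-carrier import and pellet share.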